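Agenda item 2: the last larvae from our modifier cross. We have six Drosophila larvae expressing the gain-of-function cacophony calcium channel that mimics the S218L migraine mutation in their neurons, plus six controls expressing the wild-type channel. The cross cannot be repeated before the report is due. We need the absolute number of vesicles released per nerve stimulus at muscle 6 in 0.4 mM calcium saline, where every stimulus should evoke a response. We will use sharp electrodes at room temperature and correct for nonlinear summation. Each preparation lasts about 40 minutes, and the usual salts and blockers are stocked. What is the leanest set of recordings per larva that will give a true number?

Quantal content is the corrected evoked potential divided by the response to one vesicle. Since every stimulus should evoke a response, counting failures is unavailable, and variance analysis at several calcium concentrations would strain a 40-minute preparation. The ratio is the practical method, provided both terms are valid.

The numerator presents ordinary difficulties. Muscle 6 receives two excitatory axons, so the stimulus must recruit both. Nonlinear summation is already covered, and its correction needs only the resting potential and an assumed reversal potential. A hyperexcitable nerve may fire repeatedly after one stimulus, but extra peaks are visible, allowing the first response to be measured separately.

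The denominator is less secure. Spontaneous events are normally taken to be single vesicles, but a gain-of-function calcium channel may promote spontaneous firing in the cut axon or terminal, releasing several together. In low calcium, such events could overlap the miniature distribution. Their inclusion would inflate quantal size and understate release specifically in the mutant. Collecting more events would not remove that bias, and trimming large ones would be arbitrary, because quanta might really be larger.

What if several vesicles can also fuse together without a spike? Tetrodotoxin would leave channel openings at rest and internal calcium stores untouched, so a quieter trace could still give an inflated denominator. Logic only raises that possibility. It is an empirical matter that these mutants' miniatures tend to remain oversized after blockade or calcium removal, as a comparison with control miniatures would show.

The absence of failures, however, applies only at 0.4 mM. One further saline can make evoked release rare enough to isolate the unit. At roughly 80% failures, about nine tenths of responses should be single vesicles, and their peak would reveal larger quanta if those exist. Several hundred stimuli at 1 Hz fit within the preparation's life.

For each larva, record about 30 responses at 0.4 mM with both axons recruited. Then reduce calcium until most stimuli fail in that genotype, perhaps to 0.1 mM or less for mutants, and collect about 100 successes. Divide the corrected 0.4 mM mean by their first amplitude peak, because spontaneous events risk overstating the quantum. Keep the stimulus suprathreshold and reject fibres whose input resistance drifts.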